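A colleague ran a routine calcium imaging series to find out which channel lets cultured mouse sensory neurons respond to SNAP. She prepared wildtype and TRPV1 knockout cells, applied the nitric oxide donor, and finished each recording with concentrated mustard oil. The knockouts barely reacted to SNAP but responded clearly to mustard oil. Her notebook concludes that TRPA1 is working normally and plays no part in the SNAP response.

The essential next step is to compare deletion with acute inhibition. She should expose wildtype cells to 1 µM BCTC or 100 µM AP-18, starting three minutes before five minutes of SNAP, and score onsets before and after about one minute separately. Slow responses that withstand TRPV1 blockade by BCTC but disappear with AP-18 belong to TRPA1.

Her knockout cannot exclude that channel, because losing TRPV1 can almost silence TRPA1 responses to SNAP as well. Concentrated mustard oil shows that TRPA1 can open, without establishing normal sensitivity.

She should then try restoring the response with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes, comparing amplitudes and counts with untreated knockouts. Recovery supports an indirect role for TRPV1, provided that treated double knockouts stay at background and respond to ATP.

She needs these checks because the effect is sparsely documented and labs disagree. Each new agonist also needs a pilot, since even a weak one such as lidocaine can activate many neurons without TRPV1.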